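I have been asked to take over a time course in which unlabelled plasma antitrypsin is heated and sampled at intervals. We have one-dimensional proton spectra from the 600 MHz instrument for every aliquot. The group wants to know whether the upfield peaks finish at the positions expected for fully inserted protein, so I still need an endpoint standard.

I should make the standard by cutting P1–P1′ with chymotrypsin, accepting heavy losses to covalent complex. Glu-C would give me more, but with an inserted strand four residues too short. That shifts methyls near sheet A's base by up to about 0.3 ppm, so the polymer would seem to finish in a conformation of its own.

I'll digest the same plasma batch overnight at 37 °C (enzyme to antitrypsin, 1:1.5 molar), add inhibitors, isolate free cleaved monomer by anion exchange and record it under the time course's acquisition conditions.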